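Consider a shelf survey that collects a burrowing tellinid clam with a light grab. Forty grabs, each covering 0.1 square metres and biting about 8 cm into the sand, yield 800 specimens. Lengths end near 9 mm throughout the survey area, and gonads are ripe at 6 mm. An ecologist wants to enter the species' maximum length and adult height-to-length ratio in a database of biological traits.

Start with how a large clam would enter the collection. Suppose such clams have density D, and a fraction p lie within the grab's reach. Sampling a total area A gives an expected catch of DpA. If they are scattered randomly, the chance of catching none is exp(−DpA).

Setting that chance to 0.05 gives DpA ≈ 3. A catch of zero therefore puts a 95% upper limit of about 3/A on the reachable density, Dp. Here A is 4 square metres, so the limit is 0.75 per square metre. Aggregation makes empty catches likelier and the limit weaker.

The crucial term is p. If large clams live below the bite, p approaches zero and no number of grabs can constrain D. The 800 small specimens appear nowhere in the formula. Nor does ripeness help, since reproduction need not end growth or changes in shape.

The procedure follows from this reasoning.

1. Because the catch depends on p and A, list sizes by gear with penetration, sieved depth and area, and calculate 3/A.
2. Raise both terms together, which matters most. Seek deep-cutting, high-volume dredge samples, including archived ones, and process lower core sections separately. Recheck large shells assigned to other species.
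3. Because the series may be cut short, graph height-to-length ratio against length. A ratio still drifting at 9 mm cannot be taken as the final one.
4. Because shape may shift, connect large and small specimens through DNA or prodissoconch characters, which growth does not alter.
5. Enter "largest observed, 9 mm" and "ripe at 6 mm" separately. Lacking deep samples, add that the grab may have missed larger clams and that ultimate size and shape are unverified.

This argument shows only that large clams could be missed. It yields no corrected length, and its field support is sparse, comes from thyasirids and does not identify a cause. Finding the same ceiling in deep, voluminous samples would be good evidence that this tellinid stays small.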